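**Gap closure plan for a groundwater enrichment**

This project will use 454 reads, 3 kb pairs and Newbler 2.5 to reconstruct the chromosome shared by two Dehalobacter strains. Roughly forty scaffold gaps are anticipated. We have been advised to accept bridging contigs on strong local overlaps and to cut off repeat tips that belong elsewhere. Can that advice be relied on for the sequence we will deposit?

Yes. In this kind of assembly, it recovers true bridges that end-to-end matching rejects and keeps sequence from other loci out of the fills.

We will accept local overlaps above 95% identity and search each discordant tip alone. A tip will be removed in favour of the unique flank when it matches another copy's flank and locally anchored reads do not support it. Other conflicts will retain both paths until long-insert pairs or PCR decide. Counting every overlap once, we will deposit the fills that have paired support at both junctions and agree with the estimated gap size.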